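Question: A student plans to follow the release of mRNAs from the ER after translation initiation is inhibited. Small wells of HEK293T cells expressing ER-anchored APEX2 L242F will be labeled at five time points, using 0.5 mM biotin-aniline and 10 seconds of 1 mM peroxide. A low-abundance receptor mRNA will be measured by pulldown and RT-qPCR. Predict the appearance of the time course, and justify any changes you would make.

Model answer: The design follows a falling signal with a reagent concentration adopted from another type of assay. If that concentration gives poor recovery, the signal starts near the detection limit and reaches it before the underlying process has finished.

The adopted value is 0.5 mM, which is customary for proteins but sacrifices RNA yield. With few cells and a rare message, the curve is likely to be noisy and may flatten early at background. Partial release could then be mistaken for complete release.

The student should raise biotin-aniline to 5 mM for the 30-minute loading at 37°C. This increases RNA recovery while preserving both spatial specificity and the 10-second pulse, and the probe alone has little effect on viability. The same increase in biotin-phenol would capture substantially more RNA away from the ER, which could obscure release. The difference possibly arises because biotin-aniline radicals are quenched sooner. Every time point should therefore receive 5 mM biotin-aniline, with nuclear XIST measured alongside to track off-target recovery.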